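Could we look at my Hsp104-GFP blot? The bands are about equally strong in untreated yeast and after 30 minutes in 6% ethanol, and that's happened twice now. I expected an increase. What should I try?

My best guess, without seeing the blot, is that your untreated cells already contain plenty of Hsp104. It is stable and rises as cultures get dense, so 30 minutes of new synthesis may add little. Dilute cultures enough to stay in log phase overnight at 25 to 30°C, and treat at an OD600 of about 0.3 to 0.5.

Next time, sample at 0, 30, 60 and 120 minutes in ethanol, and give part of the same culture an hour at 39°C as a positive control. Load a twofold dilution series, check for saturation and normalize to total protein.

- If differences appear only at lower loading, the blot was saturated, so use less lysate or a shorter exposure.
- If only later samples rise, 30 minutes was too early for the protein to accumulate.
- If heat works but ethanol never does, compare 4, 6 and 8%. Going much higher can suppress translation.
- If heat also fails, confirm that the band is about 130 kDa and absent from untagged yeast, and that the fusion uses the native promoter.

Harvest quickly and freeze pellets immediately, since handling can stress the control. If the protein stays flat, HSP104 qPCR at 15 to 30 minutes is a more sensitive test of induction. If that is flat too and your interest is Hsf1 activity, a reporter that responds to heat can still miss another stress. The evidence is mixed and may not apply to ethanol, so check by running a synthetic heat shock element reporter (HSE-lacZ) alongside.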